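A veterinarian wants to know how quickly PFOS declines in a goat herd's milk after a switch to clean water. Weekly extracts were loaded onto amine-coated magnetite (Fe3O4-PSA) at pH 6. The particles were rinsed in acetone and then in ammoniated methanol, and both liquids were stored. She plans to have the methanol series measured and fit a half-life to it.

**Which series should supply the half-life?**

She should send the acetone series, in fluoropolymer-free vials. Acetone strips long-chain PFAS from these particles in about 30 seconds without base, although a weak anion-exchange cartridge would retain them.

**What would her original plan do?**

The methanol probably holds only a remainder. It could fall below detection early, distorting the curve and suggesting that the milk had cleared.

**How can she confirm this?**

Because the split is inferred, she should measure every fraction from spiked control milk, adding labelled standards after elution to expose losses.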